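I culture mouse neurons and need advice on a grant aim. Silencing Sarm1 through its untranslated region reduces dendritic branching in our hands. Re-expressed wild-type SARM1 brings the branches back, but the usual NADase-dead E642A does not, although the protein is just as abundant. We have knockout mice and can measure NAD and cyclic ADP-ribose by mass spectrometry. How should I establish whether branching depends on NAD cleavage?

Build the aim around unrelated ways of silencing the NADase. E642A might alter the TIR domain's conformation or interactions as well as its chemistry, so its failure cannot settle the question, however abundant it is.

Your priority is the pocket in the ARM domain that binds the activator NMN. Substitute individual residues that touch NMN, leaving the interfaces between domains alone, and keep a variant that no longer activates. Next, make a construct lacking the TIR domain but retaining complete ARM and SAM regions. Compare both with wild type and E642A at equal levels in depleted neurons. Measure branching alongside resting and stimulated cyclic ADP-ribose, then repeat in knockout neurons.

Look for a construct that restores branches without activity. Even one would argue that cleavage is unnecessary, regardless of E642A. Be careful with the pocket mutant, though, because basal or local cleavage could escape a bulk measurement. Rescue by the TIR deletion in knockouts would answer that objection. Should all the inactive constructs fail, say that the results favor a need for NAD cleavage but do not demonstrate it.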